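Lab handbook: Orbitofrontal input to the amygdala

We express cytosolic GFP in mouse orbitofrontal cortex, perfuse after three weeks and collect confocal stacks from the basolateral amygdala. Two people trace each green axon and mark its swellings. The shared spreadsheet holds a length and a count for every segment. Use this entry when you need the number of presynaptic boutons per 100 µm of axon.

1. Divide the count N by length L and label it "raw varicosity density". GFP shows volume, so swellings without synapses get counted and synapses on smooth shafts get missed.
2. Do not treat scorer agreement or a size cutoff as validation. Both scorers see the same shapes, and even large swellings can lack synapses.
3. If your conclusion depends on synapse numbers, reconstruct some of the imaged axons by volume electron microscopy, shafts included. Measure p, the fraction of swellings that are synaptic, and s, the fraction of presynaptic sites detected optically.
4. Calculate p × N / (s × L), which corrects both errors. Carry the uncertainty in both fractions, and resample axons or mice for sampling error.
5. Otherwise, report raw density with a labelled sensitivity range and the assumed p and s, because the errors need not cancel.
6. Check any borrowed factor on our axons. Labs' results are mixed, from roughly two thirds of swellings being synaptic to nearly all, and whether pathway or method is responsible is untested.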